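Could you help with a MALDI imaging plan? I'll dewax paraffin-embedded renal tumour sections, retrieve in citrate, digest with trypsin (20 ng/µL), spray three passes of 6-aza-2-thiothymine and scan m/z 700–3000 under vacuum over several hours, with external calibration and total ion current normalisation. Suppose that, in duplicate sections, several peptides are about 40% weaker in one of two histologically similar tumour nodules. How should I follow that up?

MALDI signal depends on how much peptide is released, how well it enters the matrix crystals and what competes with it for charge. The matrix must also stay in place, so with a run of several hours I would consider whether the nodule scanned later had lost some to sublimation. That troubles volatile matrices such as dihydroxyacetophenone, but 6-aza-2-thiothymine is a high-melting, hydrogen-bonded solid that should hold up well over this period. Any slight loss would also dim peptides broadly, which total ion current normalisation largely corrects. It is an unlikely explanation for a 40% fall in a few peaks.

I would therefore treat this as a candidate molecular difference between the nodules and move on to identifying it. Register the images to an H&E stain, outline viable tumour in each nodule, and compare the mean spectra for each section, remembering that pixels are not independent replicates.

Next, microdissect both nodules from an adjacent section for LC-MS/MS and match the identifications to your imaging masses, using on-tissue MS/MS where the signal allows. Give priority to proteins represented by two or more peptides with the same distribution. Confirm their abundance by targeted MS, and use immunohistochemistry to see which cells contain them, although a 40% change may be hard to score by eye. Your duplicates support repeatability within this specimen, so the final step is to look for the same pattern in other patients.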